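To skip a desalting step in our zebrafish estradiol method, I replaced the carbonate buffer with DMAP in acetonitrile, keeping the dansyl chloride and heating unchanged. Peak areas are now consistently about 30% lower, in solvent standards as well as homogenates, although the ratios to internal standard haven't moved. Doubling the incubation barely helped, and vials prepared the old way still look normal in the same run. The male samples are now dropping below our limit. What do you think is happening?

Most likely DMAP is giving you less dansyl estradiol than carbonate did. Try quinuclidine, which is also salt-free and should match the buffer. The reason is uncertain, but as a stronger base it may deprotonate the phenol better. The loss in solvent standards rules out fish matrix, the longer incubation argues against a slow reaction, and the normal old vials clear the instrument. The internal standard shares the loss, so ratios hold while the males drop out.

Add dansyl chloride and quinuclidine free base in dry acetonitrile to fully dried extracts, with enough base to neutralize the HCl released. Use fresh solutions, mixed only in the vial. Start at 60 °C for 15 minutes, then vary base and time until the signal plateaus. Compare absolute areas with the same amount of estradiol in carbonate, desalting both sets identically for this test, and aim for about 100%.

If areas stay low, check these:

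1. Either base can suppress ionization in LC-MS. Split a finished old-style standard and mix one half with a reaction blank and the other with matching solvent, keeping the base level close to that in your new vials. A drop with the blank indicates suppression. If so, try a half and a quarter as much base, divert the front to waste, and lengthen the early wash in an acidic mobile phase. Monitoring m/z 112 for quinuclidine or 123 for DMAP will show whether it tails into your peak.
2. Equal areas in that test point to yield. Traces of water may be hydrolysing the dansyl chloride, or too little base may remain. A second dose of reagent midway tests the first, and extra base tests the second.
3. If the peaks are also broader or fronting, the injection solvent is probably too strong. Dilute with water to about 50% acetonitrile and inject proportionally more.

If a day of this doesn't restore the signal, go back to carbonate and replace the desalting with a quick extraction of the derivative into hexane. The salts stay in the water, and drying and reconstituting in a smaller volume could give you more sensitivity than you started with. Use the old method for the males meanwhile, and recheck the quantification limit in low-spiked homogenate before switching.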